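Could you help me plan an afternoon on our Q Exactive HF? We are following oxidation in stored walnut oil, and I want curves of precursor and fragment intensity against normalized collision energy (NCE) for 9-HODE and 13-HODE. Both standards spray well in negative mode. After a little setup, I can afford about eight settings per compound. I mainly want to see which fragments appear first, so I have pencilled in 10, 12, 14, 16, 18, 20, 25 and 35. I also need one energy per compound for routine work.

I would move most of those settings upward. On this instrument, lipid mediator spectra often barely change below about NCE 18, even though the software accepts 10. Your first five settings could give you the same spectrum five times, leaving only three to describe the breakdown.

Use your setup time to collect replicate scans at 10, 18 and 20. If relative intensities at 10 and 18 agree within scatter, put nothing between them. If they differ, keep some of your lower points. If 20 also agrees, step upward until the spectrum changes. Do this for both standards, because the figure of 18 rests on limited evidence and its cause is unsettled.

Assuming the flat stretch ends near 18, run 10, 18, 20, 22, 24, 27, 32 and 40. That gives you one point inside the plateau, one at its edge and close coverage where early fragments start to grow.

Extract each ion within 5 ppm and divide by the summed intensity of its scan. Leave out points below the edge and fit each ion separately to:

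I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)).

E is NCE, s scales the height, δ shifts the curve, and μ and σ set position and width. Keep σ and E+δ positive. Run bounded Levenberg-Marquardt least squares from a grid of starting values and take the lowest Akaike information criterion. You need more than four distinct energies, with the whole plateau counting as one, so your draft could have fallen short.

Plot residuals against energy and check both ends for systematic misfit. Quote predictions only above the edge. If a fragment already exceeds the precursor on the plateau, call that crossover unresolved. For routine work, multiply the fitted curves of your chosen fragments and use the energy where the product peaks.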